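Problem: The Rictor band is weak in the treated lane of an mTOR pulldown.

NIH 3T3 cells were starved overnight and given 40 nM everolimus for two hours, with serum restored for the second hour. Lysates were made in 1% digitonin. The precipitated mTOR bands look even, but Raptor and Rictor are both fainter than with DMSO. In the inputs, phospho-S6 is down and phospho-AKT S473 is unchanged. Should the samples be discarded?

Keep them, because this is the expected pattern under these conditions. Brief everolimus treatment is selective for mTORC1 in signaling, yet it can reduce recovery of both complexes. Phospho-AKT reflects kinase activity, phosphatases and feedback, so it cannot tell you how much Rictor will stay bound during extraction.

1. Divide each partner's signal by precipitated mTOR, then divide by the same ratio for DMSO. Never normalize to Rictor.
2. Collect about four or more matched biological replicates, since one blot can miss or exaggerate a modest change.
3. Add a starved sample. Serum itself raises Rictor recovery by roughly a third, so the drug may be blocking that rise or reducing existing association.
4. Confirm by precipitating Rictor and blotting for mTOR.

If the drop holds, report reduced recoverable mTOR-Rictor association with preserved AKT phosphorylation. Do not infer lost mTORC2 signaling or dissociation in living cells, because weakened complexes may separate during lysis. The mechanism is unsettled and the evidence covers few conditions, so retest if you change cells or detergent.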